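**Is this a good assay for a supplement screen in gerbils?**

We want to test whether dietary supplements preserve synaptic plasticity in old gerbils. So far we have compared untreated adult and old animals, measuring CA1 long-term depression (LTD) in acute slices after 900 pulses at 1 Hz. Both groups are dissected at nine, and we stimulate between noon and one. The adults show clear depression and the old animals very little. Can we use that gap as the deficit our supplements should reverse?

**Best answer:** Your trains arrive only three to four hours after dissection. In rat slices, LTD is still emerging at that stage, and aged tissue lags enough to show half the adult amount or less. The gap can largely vanish by six hours. Your identical schedules therefore don't establish lost capacity, and a supplement could look effective merely by hastening that emergence.

The timings come from male rats in one laboratory, so establish them for gerbils before screening.

1. Count all times from dissection. Hold slices at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Keep the calcium/magnesium ratio above 1.5, or LTD may come later and be smaller.
2. Record submerged in that solution at 25–28°C. Give each slice at least 10 minutes to settle and at least 10 minutes of baseline.
3. Express LTD as 100 × (1 − field EPSP slope 30–40 minutes after the train / baseline slope).
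4. Run a pilot with fresh slices stimulated from about three hours to beyond seven. Plot each age against time, and test the age-by-time interaction with slices nested within animals.
5. Choose a period when both curves are flat, which is the step that matters most. Expect roughly 5–7 hours, or two to four in the afternoon for you. Balance times across groups, budget two slices per rig, and check that supplemented animals have plateaued too.
6. Verify that 80 µM D-APV blocks LTD in that period.

If the gap is only early, try 100 µM D-serine in separate slices. A rescue would suggest weak activation of the NMDA receptor's co-agonist site. Leave it out of the screen, because it can push late aged LTD above adult levels.

Report the early and late windows separately, as either might better reflect the intact animal.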